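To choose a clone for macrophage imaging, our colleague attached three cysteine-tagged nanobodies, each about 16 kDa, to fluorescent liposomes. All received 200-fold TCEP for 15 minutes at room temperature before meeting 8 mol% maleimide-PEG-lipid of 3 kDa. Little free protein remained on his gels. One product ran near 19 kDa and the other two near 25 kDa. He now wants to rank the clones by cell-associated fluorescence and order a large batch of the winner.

Bands like these arise as each captured thiol adds one PEG-lipid. Dividing the mass gain by 3 kDa suggests one anchor on the first clone and three on the others, whose buried disulfides TCEP has probably opened. A ranking made now could confuse binding quality with tolerance of the chemistry.

He should first remake all three, limiting TCEP to 5 minutes at room temperature or 15 on ice and desalting at once. The liposomes should contain 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. After coupling and a cysteine quench, he should compare undialyzed samples with free protein and the original preparations by SDS-PAGE. Each clone needs both a high coupled fraction and a dominant 19 kDa product. Disulfide stability varies, and these settings derive from one nanobody, so individual adjustment may be necessary.

He can then rank them at matched loading, with receptor-negative cells and free nanobody competition as controls. Gel counts are inferences, and harm to binding is unproven, so including the old batches would show whether it mattered here.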